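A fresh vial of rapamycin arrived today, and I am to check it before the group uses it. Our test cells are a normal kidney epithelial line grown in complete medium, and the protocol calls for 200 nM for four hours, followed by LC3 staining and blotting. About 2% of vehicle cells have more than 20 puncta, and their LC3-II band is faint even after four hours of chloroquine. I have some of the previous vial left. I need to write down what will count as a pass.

The one thing that could upset the normal expectation is high basal autophagy. In cells that begin with a large, rapidly turning over pool of autophagosomes, an mTOR inhibitor can speed their removal enough to lower LC3. My cells are at 2% punctate, and blocking their lysosomes reveals little turnover. There is no large pool to clear, so I will use the ordinary criterion that LC3 should rise above vehicle.

I will seed coverslips and dishes at the same subconfluent density in one batch of medium. They will receive vehicle, the previous vial or the new vial, with both drugs at 200 nM for four hours. I will keep the routine chloroquine partners for each treatment, because they show whether extra LC3-II comes from more formation or from stalled degradation. I will check that the cells look healthy at harvest.

After methanol fixation and staining, I will score at least 200 cells per condition with the labels hidden, and report the percentage carrying more than 20 puncta. From the dishes, I will measure LC3-II relative to actin and phospho-S6 relative to total S6, taking the phosphorylation result from samples without chloroquine. Three independent runs will give me the previous vial's range of treated-to-vehicle ratios.

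The new vial passes if the punctate percentage and LC3-II both increase to within that range and phospho-S6 is lost. I also expect rapamycin plus chloroquine to give a stronger LC3-II band than chloroquine alone. If the previous vial works and the new one leaves LC3 flat or lower, I will quarantine the new one and retest it. If the previous vial does nothing, I will troubleshoot the assay before judging either.

My report will say whether the vial is active at this concentration. Nobody has asked for potency, which would require a dilution series.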